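An immunologist washing cells from a mouse's abdominal cavity would naturally assume that those bearing CD115 are macrophages. Some appear to be dendritic cells, however, and it takes another marker, RELMα, to correct the inflated count. A trait can be typical of one cell type without belonging to it alone.

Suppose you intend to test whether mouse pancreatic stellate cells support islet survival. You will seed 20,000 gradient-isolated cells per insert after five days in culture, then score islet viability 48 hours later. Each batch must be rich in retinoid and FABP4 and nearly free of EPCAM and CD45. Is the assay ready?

This plan also treats typical traits as exclusive, so other cells that have them will be counted in. The retinoid and FABP4 tests correspond to CD115, and the overlooked cells are mesothelium, the pancreas's outer covering. A batch can meet every criterion while being about one-third mesothelial. You would seed fewer stellate cells than you report, and might credit them with protection that mesothelium provides. Qualify each batch as follows.

1. At seeding, count cells stained for the fibroblast marker SCA1 and the mesothelial marker GPM6A.
2. Confirm by qPCR, using Dpt for fibroblasts and Msln and Upk1b for mesothelium.
3. Where the mixture is substantial, sort for retinoid and SCA1, rejecting cells with F4/80, CD31 or CD45.
4. Before loading inserts, verify that the mesothelial markers have fallen and Dpt has been kept.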